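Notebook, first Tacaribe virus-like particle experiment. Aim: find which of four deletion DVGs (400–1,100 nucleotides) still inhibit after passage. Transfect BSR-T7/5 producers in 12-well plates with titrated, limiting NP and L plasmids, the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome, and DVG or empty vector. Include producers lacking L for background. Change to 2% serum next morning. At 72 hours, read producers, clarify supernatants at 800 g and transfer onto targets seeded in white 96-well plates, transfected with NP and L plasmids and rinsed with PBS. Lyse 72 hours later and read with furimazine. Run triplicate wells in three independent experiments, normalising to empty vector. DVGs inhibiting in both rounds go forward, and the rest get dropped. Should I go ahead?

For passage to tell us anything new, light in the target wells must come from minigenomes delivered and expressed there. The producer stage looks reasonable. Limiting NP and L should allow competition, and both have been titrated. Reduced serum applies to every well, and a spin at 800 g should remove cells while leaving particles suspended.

Free nanoluciferase will travel with them, but routine removal of the inoculum and washing should clear most of it.

Do the targets also provide conditions in which inhibition can show? We keep NP and L scarce in producers because deletion DVGs probably act by competing for them. Yet the targets get their own plasmid supply, with no indication that it is limiting. If there is enough for both templates, competition could ease, and over 72 hours even a reduced minigenome input might amplify to the control's level. An active DVG would then inhibit in round one, look inert in round two and be dropped. Untransfected targets avoid that risk because they rely on the machinery the particles bring. Their signal will be lower, but nanoluciferase may well be bright enough.

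I would go ahead with two changes. First, we should split each supernatant between untransfected and helper-transfected targets, and let the untransfected set decide which DVGs advance. Second, we should confirm that its empty-vector signal clearly exceeds the background from producers lacking L and falls on dilution. No DVG should be dropped for failing only in supplemented cells.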